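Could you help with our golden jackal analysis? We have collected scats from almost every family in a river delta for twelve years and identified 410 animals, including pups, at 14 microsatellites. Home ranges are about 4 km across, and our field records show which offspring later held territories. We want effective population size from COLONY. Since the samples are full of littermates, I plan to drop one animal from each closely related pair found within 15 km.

Most people would start with a generous radius like yours, since fewer siblings should mean higher effective size (Ne). In a near-census, however, thinning beyond territory scale can lower the estimate, perhaps by a third or more. The evidence is limited to wolves and the cause is untested, so check it in your jackals.

1. Split the samples into one-generation periods.
2. Simulate known relationships from your allele frequencies to set a first-degree threshold, such as 0.45.
3. Thin those pairs only within about 4 km.
4. Run COLONY's full-likelihood method with the appropriate mating system, keeping sample size of the same order as Ne.
5. Repeat at 2, 8 and 15 km, reporting estimates and sample sizes. Random subsamples of equal size help reveal whether sample loss explains a drop.
6. Calculate Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of lifetime offspring that gain territories, using completed lives only.

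Favour the distance that tracks this demographic value across periods.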